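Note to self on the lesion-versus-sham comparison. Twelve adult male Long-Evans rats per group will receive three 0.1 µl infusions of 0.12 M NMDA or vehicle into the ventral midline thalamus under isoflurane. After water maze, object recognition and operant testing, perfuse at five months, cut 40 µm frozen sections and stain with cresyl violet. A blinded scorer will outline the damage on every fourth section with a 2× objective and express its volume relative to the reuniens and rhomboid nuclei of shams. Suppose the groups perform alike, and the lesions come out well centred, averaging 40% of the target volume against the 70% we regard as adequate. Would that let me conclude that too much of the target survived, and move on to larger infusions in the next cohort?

Misplaced infusions would undermine the comparison, but the lesions are well centred. Blinding limits scorer bias, and every fourth section gives 160 µm spacing, which is adequate for nuclei extending well over a millimetre. Shrinkage from processing should affect both groups similarly.

The five months matter more. After an excitotoxic lesion, dead neurons are cleared, the scar contracts, and neighbouring tissue and the third ventricle can move into the space. The scorer outlines what remains of the damage, while the denominator comes from intact sham nuclei. Tissue that has disappeared is never counted, so 40% visible damage does not imply 60% survival. For illustration, a lesion that destroyed 80% of the target and then contracted to half its volume would give exactly this result. In addition, cresyl violet at 2× shows dense gliosis much better than it shows neuronal loss, so depleted tissue could pass as spared, though labs report mixed results on this underestimate.

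Similar performance cannot resolve this. It could reflect sparing, but also compensation or tasks that do not require these nuclei. Larger infusions would risk damaging adjacent thalamus, making any new deficit harder to attribute.

So no, I am confident that this measurement alone would not justify the conclusion, although the lesions may still prove too small. Keep the dose unchanged for now and measure what survives in the existing sections. Have the blinded scorer estimate total remaining reuniens and rhomboid neurons in both groups at high magnification, using matched anatomical levels and distinguishing neurons from glia. Use totals because contraction can inflate density. Increase the infusions only if substantially more than 30% of the sham number remains.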